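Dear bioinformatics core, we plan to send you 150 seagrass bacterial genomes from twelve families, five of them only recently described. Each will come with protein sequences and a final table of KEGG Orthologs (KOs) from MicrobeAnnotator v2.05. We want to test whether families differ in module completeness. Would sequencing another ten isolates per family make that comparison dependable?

Thank you for asking early. Those tables record only what survives a score filter, and a filter tuned to known examples fails most often on unusual ones. Maize geneticists face something similar when they require a fertility-restoring mutation in every fertile descendant: one plant restored by a new mutation can disqualify the correct gene.

In your case, real but divergent proteins will tend to be missed in the five new families. Relatives share that divergence, so more isolates could simply make a false deficit more significant. There is also an unrelated software behavior to allow for. Your version accepts any match to a KOfam profile that has no threshold, creating modules that aren't there.

Before budgeting for replicates, let us remove every KO without a numeric threshold in your release. If you need one, we can score its profile against the sequences that built it and restore only hits reaching the lowest of those scores. We will then rerun the search and rescue unannotated proteins whose hits, at e-values up to 1e-5 and at least half the threshold, all identify a single KO. Base your sample size on the completeness values recalculated from those lists.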